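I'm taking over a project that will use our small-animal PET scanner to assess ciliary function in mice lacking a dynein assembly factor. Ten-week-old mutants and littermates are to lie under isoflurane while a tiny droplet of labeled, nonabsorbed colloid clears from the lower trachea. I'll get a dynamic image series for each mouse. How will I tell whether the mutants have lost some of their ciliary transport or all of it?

Each PET frame records how much tracer remains in the airway, and the signal falls whenever something carries the liquid away. Cilia can do that, but so can breathing. With completely still cilia, an anesthetized mouse can reach roughly four-fifths of normal clearance, so I could mistake total loss for a modest defect.

Could I subtract the live rate of an immotile line? No, because breathing contributes little in an airway with working cilia, and I'd underestimate their transport. Recording immediately after death removes the breathing-dependent clearance while sparing most of the ciliary clearance.

Experience with this varies between labs, so I want four pilot groups on our scanner: normal and known immotile mice, each alive and euthanized. Negligible clearance in the living immotile mice would let me scan live. Clearance in the dead ones would send me looking for a spreading droplet or leftover beating. A sharp slowdown in dead normal mice would mean fixing temperature, delay or cannula damage, and dropping the postmortem approach if that didn't help. With any other outcome, or no pilot, I'll use this sequence.

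1. I'll prepare the scanner and dose first, then euthanize the mouse with a ketamine/xylazine overdose.
2. I'll keep it at 37°C on the heated bed and put alignment markers under the skin.
3. Without delay, I'll slowly place 150 nL near the bifurcation through PE-10 tubing, always at the same spot.
4. I'll start a 15-minute acquisition within about 30 seconds and draw an airway region that excludes the stomach.
5. From decay-corrected activity, I'll calculate percent cleared as 100 × (1 − remaining/initial) and fit the opening five minutes.

I'll compare those slopes with identically treated littermates. If the littermates clear well and the mutant curves stay flat, I'll conclude that ciliary transport is essentially absent.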